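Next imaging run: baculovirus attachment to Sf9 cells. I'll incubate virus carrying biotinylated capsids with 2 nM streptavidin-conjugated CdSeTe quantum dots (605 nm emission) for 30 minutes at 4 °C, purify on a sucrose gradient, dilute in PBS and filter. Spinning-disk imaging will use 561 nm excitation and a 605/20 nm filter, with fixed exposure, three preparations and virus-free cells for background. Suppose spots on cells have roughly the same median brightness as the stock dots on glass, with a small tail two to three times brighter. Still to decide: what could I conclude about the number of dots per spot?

I'm using dots on glass as a brightness standard, so I first wonder whether a dot on a virus delivers the same signal through that narrow filter. A spectral shift could push light outside the 20 nm window. For two dots to pass as one, though, I'd need to lose about half the collected light, which would take a shift of roughly 10 to 15 nm or substantial broadening. Emission is set mainly by the core's size and composition, and binding through streptavidin outside the shell and coating should barely affect it. These mild conditions give me no reason to expect a change that large.

Next I ask whether the standard really represents single dots under comparable optics. Dilute stock dots should be mostly single, though blinking, focus and the glass surface will spread their brightness. With matched settings, background subtraction and in-focus spots, I'd expect modest differences, and a twofold loss that happened to land exactly on the stock median would be a coincidence. A short movie showing single-step blinking would be an easy confirmation.

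I also wonder what the dots are attached to. Capsid biotin lies beneath the envelope, where a streptavidin dot cannot reach it in an intact virion. Spots could therefore be damaged virions, exposed capsids or nonspecifically bound dots. That matters for interpreting attachment, and I'd check it with GP64 co-staining and a non-biotinylated virus control, but it doesn't alter how many dots a spot contains.

I'd conclude that most detected spots contain a single quantum dot, with a small minority probably containing two or three. That tail could reflect multiply labelled particles, small dot clusters or unresolved neighbours. I'd report this as dots per spot, since it doesn't establish that each spot is one intact virion or reveal how many virions went unlabelled.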